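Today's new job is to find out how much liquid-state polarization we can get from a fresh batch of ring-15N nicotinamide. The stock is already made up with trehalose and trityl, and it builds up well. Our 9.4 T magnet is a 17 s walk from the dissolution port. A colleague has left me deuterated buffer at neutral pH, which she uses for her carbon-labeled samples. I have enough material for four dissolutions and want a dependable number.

Her buffer would waste the sample, since neutral ring polarization dies within seconds at low field, deuterated or not. The low pKa is false comfort, because lifetime is still increasing many units above it. My solvent will be ordinary water, 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, giving pH 12–13 after dissolution. I can then walk over without a magnet or protective additive and detect directly. D2O stays out, as it seems to worsen T1 and polarization in base. This has not worked uniformly elsewhere, so one shot will be a neutral control.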